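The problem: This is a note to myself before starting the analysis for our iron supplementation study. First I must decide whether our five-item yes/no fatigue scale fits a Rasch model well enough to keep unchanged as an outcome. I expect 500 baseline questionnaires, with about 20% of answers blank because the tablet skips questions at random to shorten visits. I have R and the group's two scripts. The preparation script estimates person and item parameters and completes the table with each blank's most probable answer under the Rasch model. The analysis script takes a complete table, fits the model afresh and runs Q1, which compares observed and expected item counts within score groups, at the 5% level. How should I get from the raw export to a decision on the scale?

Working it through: The convenient route is to run the preparation script and pass its table to the analysis script. However, the reference distribution for Q1 assumes that every entry is a real response, with the random scatter that the Rasch model predicts.

Selective missingness is no concern, since the tablet skips at random. The filled answers are the difficulty. A blank with a 70% chance of yes becomes yes every time, whereas real respondents would say no three times in ten. It is tempting to suppose that filling from the model can only flatter the fit, making a rejection trustworthy. But answers that are too predictable also violate a Rasch model. With only five items, each filled answer depends heavily on the few observed ones and also helps determine the person's score group. Counts within groups are pushed towards extremes, which refitting item difficulties need not absorb.

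The nominal 5% level therefore cannot be trusted. False rejection of a sound scale is a serious risk, although its size depends on the item difficulties and the spread of fatigue.

Using only complete questionnaires would be valid, but the expected fraction is 0.8 to the fifth power, leaving about 164 people and a weak basis for accepting the scale. Drawing the blanks at random from the model would restore scatter, but would dilute real misfit. Neither compromise is necessary, because Rasch estimation does not require a complete table.

The plan is to bypass both scripts and fit the raw export by conditional maximum likelihood, leaving blanks missing, as the R package eRm allows. Calculate expected answers given each person's administered items and observed total, and sum observed and expected counts within groups defined by number answered and score. Obtain the p-value for this Q1-type discrepancy from about 2,000 simulated Rasch datasets with the same blanks and totals, refitting each one.

If the observed discrepancy falls in the top 5%, the scale should not be accepted unchanged as a Rasch measure. Otherwise, keep it, recording that no misfit was detected in the answers actually given.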